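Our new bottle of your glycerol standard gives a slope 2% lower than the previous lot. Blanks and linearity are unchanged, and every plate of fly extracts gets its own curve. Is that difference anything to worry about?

No, a 2% difference is within ordinary pipetting and lot variation, and unchanged blanks and linearity suggest the assay is working normally. Your curve on each plate takes care of day-to-day changes in the reaction. If the new standard really is 2% weaker, calculated sample values will be about 2% higher, equally for all groups and well below the usual variation between fly replicates. Note the lot change in your records and carry on.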